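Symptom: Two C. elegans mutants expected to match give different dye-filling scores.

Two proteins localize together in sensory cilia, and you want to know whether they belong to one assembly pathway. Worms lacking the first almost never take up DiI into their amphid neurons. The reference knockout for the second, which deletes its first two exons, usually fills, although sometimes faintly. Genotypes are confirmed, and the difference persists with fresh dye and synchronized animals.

The first cause to exclude is residual protein from the reference allele. A transcript starting beyond the deletion may encode a shorter product that builds adequate cilia. Genotyping cannot reveal this, and an enhancer screen could mislead you, because partial alleles are worsened by mutations in both the same and parallel pathways.

Map the deletion against every isoform. Blot mutant and wild-type worms at the relevant stage, adding a confirmed null if one exists. Use an antibody against the retained region, since one against the deleted portion would miss the shorter product. Do not rely on total mRNA.

If the allele remains doubtful, remove the whole coding region and verify that the protein is absent. Assay this strain, the reference strain, the partner's null and wild type in one session, recording both the fraction that fill and their brightness. Confirm with a ciliary reporter and transgenic rescue.

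Matching nulls support one pathway without proving physical contact. If the new null remains milder, use it for double mutants. Skip this work if the reference allele is already verified as null in these neurons.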